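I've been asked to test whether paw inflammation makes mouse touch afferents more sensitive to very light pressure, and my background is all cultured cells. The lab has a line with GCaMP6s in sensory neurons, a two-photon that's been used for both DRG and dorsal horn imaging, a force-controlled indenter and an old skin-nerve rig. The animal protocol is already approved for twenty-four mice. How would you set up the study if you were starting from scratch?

I'd image the L4 DRG in vivo while indenting the hind paw, comparing inflamed mice with saline controls. That measures the afferents directly and builds on your cell experience. Dorsal horn imaging adds motion and presynaptic modulation without answering your question any better.

Use about four mice to learn the surgery from whoever did it before, then randomize ten per group, balanced by sex. A standard model, if your protocol covers it, is 20 µl of intraplantar CFA with imaging at 24 hours. Confirm swelling and behavioral hypersensitivity first, so that unchanged afferents would still be informative. That outcome is plausible, since much of touch allodynia arises centrally.

Keep anesthesia and body and paw temperature constant, clamp the spine firmly, and image at about 5 to 10 Hz. Fix the paw sole up and test the same few sites with six or so forces from roughly 0.5 to 50 mN. Start with one-second presses, five repeats each, shuffled and 20 seconds apart. Record displacement too, because edema changes how force reaches the endings.

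Your line probably labels nociceptors as well, so identify putative touch cells by soma size and brush response, remembering that sensitized nociceptors can blur the distinction. Save pinch for last, as it can itself sensitize. Choose one primary outcome beforehand, such as the force giving responses on half the trials, and analyze blind with cells nested within mice. Your sample size is the number of animals.

The main limitation is that GCaMP6s can miss one or two spikes in large neurons, exactly what very light pressure may evoke. If pilot cells respond to brushing but barely to gentle indentation, switch to the skin-nerve rig. It gives single-spike thresholds and conduction velocities, and would be my first choice if someone can train you. If onset is what interests you, image the same cells before and for a few hours after carrageenan instead.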